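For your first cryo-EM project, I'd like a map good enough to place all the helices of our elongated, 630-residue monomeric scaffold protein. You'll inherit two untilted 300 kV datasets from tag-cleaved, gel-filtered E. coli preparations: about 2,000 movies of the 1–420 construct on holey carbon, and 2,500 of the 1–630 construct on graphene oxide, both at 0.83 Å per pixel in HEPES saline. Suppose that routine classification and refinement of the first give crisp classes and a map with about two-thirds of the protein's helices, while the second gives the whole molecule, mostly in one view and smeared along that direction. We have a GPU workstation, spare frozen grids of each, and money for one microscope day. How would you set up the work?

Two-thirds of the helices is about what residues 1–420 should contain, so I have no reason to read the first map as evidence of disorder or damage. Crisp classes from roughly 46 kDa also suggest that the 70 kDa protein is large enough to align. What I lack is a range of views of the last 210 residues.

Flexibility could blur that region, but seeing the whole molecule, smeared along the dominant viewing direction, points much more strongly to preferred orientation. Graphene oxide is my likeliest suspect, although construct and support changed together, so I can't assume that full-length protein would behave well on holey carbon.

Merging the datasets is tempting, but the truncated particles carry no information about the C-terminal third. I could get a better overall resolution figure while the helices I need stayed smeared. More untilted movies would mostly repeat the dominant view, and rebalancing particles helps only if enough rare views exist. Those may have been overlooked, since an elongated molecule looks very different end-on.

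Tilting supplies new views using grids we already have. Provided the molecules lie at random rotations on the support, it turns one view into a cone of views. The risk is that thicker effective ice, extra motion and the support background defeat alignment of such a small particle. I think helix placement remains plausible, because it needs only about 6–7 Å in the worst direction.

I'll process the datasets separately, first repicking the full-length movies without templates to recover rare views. The holey-carbon movies need no such search, because that construct ends at residue 420 and its map already shows what it contains.

If views are still missing, how will I know that tilting works while there is time left to change course? Good CTF fits would not show that a 70 kDa particle can be aligned, so I need to see the particles' own detail during the session. I'll start the spare full-length grids at 30–35°, which lengthens the path through the ice by about 15–22%, and process the first few hundred movies live with patch motion and CTF correction. If the classes show new views with clear helices and a quick reconstruction is less smeared, that setting gets the rest of the day. Otherwise I'll move to thinner ice and repeat the trial before collecting more.

I'll then refine the tilted and untilted full-length particles together, using the 1–420 map to check the shared region. Success will mean separate C-terminal helices along the formerly smeared direction.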